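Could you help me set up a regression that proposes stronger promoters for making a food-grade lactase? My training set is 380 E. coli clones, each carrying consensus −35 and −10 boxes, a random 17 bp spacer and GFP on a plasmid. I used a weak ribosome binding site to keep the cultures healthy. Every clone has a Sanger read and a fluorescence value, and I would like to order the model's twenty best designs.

Before fitting anything, establish whether the strongest promoters ever reached your training set. This architecture can lose most variants before colonies form, and your weak ribosome binding site offers no guarantee, because transcription itself may do the harm. Features common among your clones could be the ones that weakened them enough to survive.

1. Repeat the assembly beside a 15 bp spacer library and a library with the random region but no boxes. Use replicates, equal DNA amounts and one batch of competent cells.
2. Calculate survival as library colonies divided by control colonies. A shortfall beyond replicate scatter suggests selection.
3. Sequence several dozen clones per control, and compare motif frequencies in your whole training set with theirs. The boxless library reveals synthesis bias.

If counts and composition agree, fit as planned. Otherwise, the model describes recoverable promoters only, so postpone the order and test each enriched motif by fixing it in an otherwise random library. Repressing transcription during cloning might give fuller training data, but this is unproven, so require yield and composition to approach the controls.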